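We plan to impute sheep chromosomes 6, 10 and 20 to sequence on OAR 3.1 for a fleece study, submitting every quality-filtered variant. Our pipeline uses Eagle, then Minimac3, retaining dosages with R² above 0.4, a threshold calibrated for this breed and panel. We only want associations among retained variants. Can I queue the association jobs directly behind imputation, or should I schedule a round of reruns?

Submitting everything takes in stretches where few measured markers must predict a great many variants. Haplotypes are probably hard to distinguish there, and your chromosomes 10 and 20 both contain poorly imputed regions. To upset your schedule, though, such a stretch must meet software that stops on it. FImpute 2.2 can lose all of chromosome 10 over 70–74 Mb.

You're using Eagle and Minimac3, which complete the sheep autosomes with that block included. It will still impute badly, but your existing R² filter is the appropriate treatment, and leaves good accuracy on these chromosomes. You also make no claim about discarded variants.

Submit the full variant set, apply your filter as planned, and queue the association jobs to follow. There's no reason to reserve a round for cutting out regions and rerunning.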